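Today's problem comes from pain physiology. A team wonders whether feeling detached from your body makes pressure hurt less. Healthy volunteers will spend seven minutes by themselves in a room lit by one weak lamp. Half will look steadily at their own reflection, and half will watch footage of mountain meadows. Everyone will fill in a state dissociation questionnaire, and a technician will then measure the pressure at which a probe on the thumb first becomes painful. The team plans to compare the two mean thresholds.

Picture yourself in the meadow group. You are alone, the light is low, and you have nothing to do but let the images drift past. That is a mild dissociation induction. It tends to raise absorption across the board, and in people of average or high trait dissociation it also raises depersonalization and derealization, the sense that you or your surroundings are unreal. Passive immersion may be the reason, although that is unsettled. If detachment does dull pain, both thresholds could climb, leaving little difference to find.

So give the comparison group mental work. Under the same lamp, for the same seven minutes, have them read a factual piece on, say, the history of mosaics. Measure the trait on another day. Rate unreality and absorption separately at the start, after the activity, and after the probe, which should follow at once.

Now model those ratings by condition, time, trait, and their interactions, allowing for repeated measures. Expect readers to grow absorbed while their unreality barely moves. Verify that at low, average, and high trait levels, because the evidence for reading is slim and does not extend to patients.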